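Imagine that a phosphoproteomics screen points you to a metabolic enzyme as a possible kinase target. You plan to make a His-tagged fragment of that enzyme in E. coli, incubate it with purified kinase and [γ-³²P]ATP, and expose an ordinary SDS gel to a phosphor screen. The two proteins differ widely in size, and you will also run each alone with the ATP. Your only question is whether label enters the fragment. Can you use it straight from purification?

We usually credit a phosphorylation signal to the kinase we added, and with a gel shift that habit can mislead us. A substrate can come out of E. coli with phosphate already attached. A His-tagged piece of the channel KAT1 does so, and it has no kinase domain. On a Phos-tag gel, you would check for a phosphatase-sensitive slow band, treat the protein if you found one, and measure a time-zero baseline.

But look at what you are detecting today. The screen records radioactivity, and the label first meets your fragment in the reaction tube. Any phosphate picked up during expression is unlabelled. However it got there, it cannot produce a radioactive band. You are also asking only whether label goes in, so you have no need to know the total phosphate on the protein.

Run your three reactions, stain the gel to locate the proteins, and expose it. Use the fragment as purified, and if it is labelled in the complete reaction with no matching band in either control, conclude that your kinase preparation phosphorylates it in vitro.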